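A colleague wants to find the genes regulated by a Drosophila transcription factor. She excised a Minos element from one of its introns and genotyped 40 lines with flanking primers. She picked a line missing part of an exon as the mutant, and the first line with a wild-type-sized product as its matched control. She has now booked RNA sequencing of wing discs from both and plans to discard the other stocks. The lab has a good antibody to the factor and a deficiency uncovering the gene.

A target list from this pair could wrongly suggest that the factor regulates almost nothing, because nobody has shown that the control makes it. Complete excision and intact exons can coexist with undetectable protein, and flanking PCR would miss a small lesion elsewhere in the gene. Real targets would then be altered in both samples and cancel out.

Before sequencing RNA or discarding stocks, she should verify that the antibody signal disappears in homozygous deficiency embryos. She should then stain all 40 lines alongside positive and null controls of matching tissue and stage. With S defined as unsaturated tissue intensity minus background from the same image, residual signal is (S_line − S_null)/(S_positive − S_null).

Her control must stain within the wild-type range and have a normal phenotype. Any reproducibly weak line should be tested for failure to complement the deficiency and for cDNA rescue, then sequenced across the whole locus, including introns, against the parental chromosome. It could provide a second allele for confirming targets.

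The frequency of such lines is unknown, since just one has been characterized, but staining will settle whether her control is affected.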